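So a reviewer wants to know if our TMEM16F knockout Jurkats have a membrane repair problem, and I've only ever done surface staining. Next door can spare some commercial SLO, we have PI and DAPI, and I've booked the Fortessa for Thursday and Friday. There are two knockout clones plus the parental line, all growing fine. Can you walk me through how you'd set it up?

I'd compare PI uptake after SLO with and without calcium. Repair needs calcium, so a defect shows as more PI uptake in knockouts with calcium, but similar permeabilization without it.

Use Thursday to titrate on parental cells. Activate the SLO as the supplier directs, typically with 5 to 10 mM DTT for 10 minutes at 37°C, and try eight twofold dilutions from about 1,000 U/mL. Aim for 10 to 30% positive with calcium and over 70% without. Freeze single-use stock aliquots, since activity fades quickly.

Wash out serum, which inhibits SLO, and use 200,000 cells per tube. Bind toxin for 10 minutes on ice in calcium-free HBSS, then wash cold. Resuspend in warm HEPES-buffered HBSS containing either 1.8 mM calcium or 2 mM EGTA. Chill half after 1 to 2 minutes at 37°C and the rest at 10, since slow resealers may catch up. Add PI to 2 µg/mL for five minutes and acquire without washing. Collect 10,000 singlets using 610/20, gating scatter generously to keep shrunken cells.

On Friday, run all three lines in triplicate at that dose, half, double and quadruple, with no-toxin and heat-killed controls. Set the PI gate just above each line's no-toxin peak, since a valley gate can count dim, partly resealed cells as repaired. Early sampling and tight gating don't help in every system, so check by overlaying histograms at both times for a shifted dim peak or intermediate population. If the lines also differ in EGTA, compare at doses giving equal permeabilization.

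For the reviewer, you'll want both clones agreeing across three independent days, so book two more slots. If the clones disagree, re-express TMEM16F to test for rescue.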